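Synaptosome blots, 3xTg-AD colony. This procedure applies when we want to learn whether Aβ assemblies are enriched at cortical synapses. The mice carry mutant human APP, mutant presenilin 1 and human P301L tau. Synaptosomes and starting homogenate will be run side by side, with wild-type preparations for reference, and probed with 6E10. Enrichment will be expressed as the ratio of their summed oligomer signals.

The human tau transgene is what needs attention here. In PS19 mice, which express human tau without human APP, hippocampal 6E10 blots show a band around 55 kDa. Whether P301L synaptosomes do likewise is unsettled, and wild-type preparations cannot answer that.

1. Quantify bands one by one, and calculate enrichment without the 55 kDa region. This may sacrifice some Aβ, but it stops an unrelated protein in that region from driving the ratio.
2. If the region is essential, prepare tau-only material matched for age, brain region, fractionation and tau variant. Any band it gives cannot be human Aβ.
3. Load experimental, tau-only and wild-type samples equally on two blots, withhold 6E10 from one, and expose them identically. This distinguishes primary from secondary binding, without naming the protein.
4. For a band that survives omission of 6E10, try depleting IgG and repeat. For a 6E10-dependent band in tau-only material, try tau immunodepletion beside a mock depletion, since tau is the leading suspect.
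5. Even with blank controls, require confirmation by an end-specific Aβ antibody, because 6E10 also detects APP fragments. Until then, report the ratio without that band.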